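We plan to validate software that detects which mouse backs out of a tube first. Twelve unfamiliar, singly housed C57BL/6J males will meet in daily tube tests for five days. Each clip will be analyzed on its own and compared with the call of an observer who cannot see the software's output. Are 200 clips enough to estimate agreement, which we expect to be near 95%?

Observer bias would be the usual concern, but your observer is blind to the software's calls.

More interesting is that these contestants have no relationship outside the contest. Short meetings probably do little to establish one, and isolated strangers can trade wins for a week. Reports are mixed, so anyone assigning ranks should check stability, and would do well to stage home-cage encounters first.

You, however, are comparing two readings of the same clip. A mouse that retreats on Tuesday has retreated, whatever he does on Wednesday, so reversals cannot turn a correct call into an error.

Go ahead with the five days. At 95% agreement, 200 independent clips give a 95% confidence interval of roughly three percentage points either way. Report the agreement with its interval, allowing as usual for repeated use of the same animals.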